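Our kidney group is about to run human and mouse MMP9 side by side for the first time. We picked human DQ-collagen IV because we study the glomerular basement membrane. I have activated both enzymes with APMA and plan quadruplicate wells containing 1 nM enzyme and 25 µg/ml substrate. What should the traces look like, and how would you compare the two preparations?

Expect the human wells to brighten steadily and the mouse wells to resemble substrate alone. Although collagen IV is a classic MMP9 substrate, the two enzymes are only about 75% identical, and the mouse one reportedly shows no detectable activity on this human reagent at your concentration. A sound preparation could therefore look dead.

Run your planned wells for three hours at 37°C, with 495 nm excitation, 515 nm emission and no-enzyme blanks. The prediction rests on scant evidence, and this will test it with your materials.

For the comparison itself, add wells of 25 µg/ml DQ-gelatin and follow them for 30 minutes. Center one dilution series on 0.25 nM human enzyme and another on 1 nM mouse enzyme. Using concentrations where doubling the enzyme doubles the initial rate, report blank-corrected slope per nanomolar enzyme.

If mouse MMP9 digests gelatin while only human MMP9 digests the collagen, both preparations are active. If it digests neither, revisit its activation and condition. Neither outcome tells you what MMP9 does to basement membrane in a living mouse kidney.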